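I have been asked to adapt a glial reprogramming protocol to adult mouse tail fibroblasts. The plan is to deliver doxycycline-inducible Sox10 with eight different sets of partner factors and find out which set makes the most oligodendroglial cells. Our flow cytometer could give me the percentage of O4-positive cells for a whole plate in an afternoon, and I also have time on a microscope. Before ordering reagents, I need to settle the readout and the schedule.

I should run a six-week imaging pilot before screening, with three conditions: empty vector, Sox10 alone, and Sox10 with Olig2 and Zfp536. Doxycycline stays in throughout. At the end I will stain for myelin-associated glycoprotein (MAG) and count the positive cells that are small and branched.

My reason is that in adult rat adipose stromal cells, Sox10 by itself gives dividing, O4-positive cells that remain flat and seldom express MAG. If my fibroblasts do likewise, the cytometer would pass incomplete cocktails, and it cannot show me branches. The rat cells need three to four weeks at minimum, but I cannot assume that the timing, the markers or even the three factors carry over to mouse skin.

If branched MAG-positive cells turn up mainly with all three factors, I will rank on that count and test the leaders for axon ensheathment, still on doxycycline. If not, I will keep every candidate, verify transduction, extend the culture if everything is negative, and try Mbp and Mog qPCR against Sox10 alone. I am booking the microscope for week six.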